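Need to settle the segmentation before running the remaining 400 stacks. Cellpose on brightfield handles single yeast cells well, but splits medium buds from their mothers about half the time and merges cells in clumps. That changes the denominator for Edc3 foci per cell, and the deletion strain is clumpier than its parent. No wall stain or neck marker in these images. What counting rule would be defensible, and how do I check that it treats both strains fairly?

Count a mother and its attached bud as one cell, and exclude clumps you can't resolve, using brightfield alone. As a starting rule, merge a mask into its neighbor if it is under about half that neighbor's area and they meet at a narrow neck. Then exclude groups of more than three or four touching cells, along with their foci, and oversized or irregular masks.

To check fairness:

- Hand-annotate about 200 cells per strain across replicates, blinded and including clumps. Compare split, merge and exclusion rates.
- Compare automated and manual foci per cell. The error should be similar in both strains and well below the effect you'd report.
- Compare isolated and clumped cells within each strain using foci per cell area. If they differ, excluding clumps biases your sample.
- Repeat the strain comparison with bud cutoffs of 0.3 and 0.7, and with clumps included.

If errors differ between strains, fine-tune Cellpose on corrected images from both and test on fresh fields. Your fallback is total foci per total cell area, which barely depends on splits or merges, though you should report cell size alongside it.

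Save the unmerged masks and focus coordinates so that changing the rule won't mean segmenting 400 stacks again.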